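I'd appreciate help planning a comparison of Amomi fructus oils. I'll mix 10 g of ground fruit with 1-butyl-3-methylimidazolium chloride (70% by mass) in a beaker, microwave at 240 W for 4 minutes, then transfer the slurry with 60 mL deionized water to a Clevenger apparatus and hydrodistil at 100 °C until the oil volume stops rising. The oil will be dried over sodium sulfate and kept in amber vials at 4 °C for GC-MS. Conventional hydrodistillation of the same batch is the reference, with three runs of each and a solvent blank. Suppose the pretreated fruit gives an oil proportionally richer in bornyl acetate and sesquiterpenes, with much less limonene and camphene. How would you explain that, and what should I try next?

The likeliest explanation is that limonene and camphene evaporated from the beaker during microwaving, leaving the heavier compounds as a larger share of the oil.

Four minutes at 240 W supplies up to about 58 kJ to only a few tens of grams of material. The ionic liquid absorbs microwaves strongly, so even part of that energy will take the slurry to 100 °C or beyond, releasing oil and steam with no condenser to catch them. Camphene and limonene, boiling at about 160 and 176 °C, escape much more readily than bornyl acetate, at roughly 225 °C, or the sesquiterpenes. Your reference has a condenser throughout, and the solvent blank cannot reveal this loss.

Next, microwave the mixture in a flask already connected to the Clevenger apparatus, cool it before adding water, and compare it with an open-beaker run. Use an internal standard to report milligrams of each compound per gram of fruit. If the monoterpenes return, evaporation was responsible. Claim better extraction of bornyl acetate or sesquiterpenes only if their absolute yields rise.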